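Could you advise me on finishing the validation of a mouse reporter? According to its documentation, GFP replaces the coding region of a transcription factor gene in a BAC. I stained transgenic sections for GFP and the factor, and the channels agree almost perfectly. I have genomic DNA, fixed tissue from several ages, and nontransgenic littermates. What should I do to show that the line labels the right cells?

First establish what your antibody is detecting. Constructs described as replacements sometimes keep a short piece of native coding sequence in frame with GFP. A couple of dozen residues can be enough for antibody binding, in which case every green cell stains whether or not the endogenous gene is active. Nobody knows how common this is, so check your own line.

1. Stain transgenic and nontransgenic tissue together and examine single confocal planes. Be suspicious if your normally nuclear factor fills the cytoplasm wherever GFP does. Repeat at higher gain, because scoring only bright cells can miss dim endogenous staining and exaggerate the reporter's coverage.

2. Amplify genomic DNA with one primer in the 5′ untranslated region and another in GFP. Sequence the product, translate it, and see whether any native residues fall within the immunogen.

3. If there is a fusion, express it in cells lacking the factor and apply your antibody. Signal that follows the fusion demonstrates recognition. Include plain GFP and a sample without anti-GFP to control for bleed-through and secondary cross-reactivity.

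4. If it is recognized, drop the overlap from your evidence. Choose an independent marker of the expected cell type. Pair it with the factor antibody in nontransgenics and with GFP in transgenics of the same age.

5. In each group, divide the double-positive count by all factor-positive or GFP-positive cells to get composition. Divide it by all marker-positive cells to get coverage. Compare both between groups, including an age when native expression changes. A faithful reporter should change with it.

Matching values support agreement between populations. A cell-by-cell claim needs an antibody to a region the fusion lacks, or an in situ probe for RNA missing from the transgene transcript. If the reporter carries no epitopes and staining looks like the nontransgenic pattern, your original co-staining stands.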